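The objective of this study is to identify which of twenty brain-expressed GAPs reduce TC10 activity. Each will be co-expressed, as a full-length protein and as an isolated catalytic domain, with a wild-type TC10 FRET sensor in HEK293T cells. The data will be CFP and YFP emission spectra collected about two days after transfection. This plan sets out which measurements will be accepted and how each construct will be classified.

A quick analysis of trypsinized cells would classify real GAPs as inactive. The overexpressed sensor is close to fully active while these cells are attached, but trypsinization alone returns it to baseline. The active mutant's ratio is only about 80% above the inactive mutant's, and detachment uses up most of that range. Normalizing to equally treated controls cannot recover it.

1. Only cells measured on their coated growth surface will enter the GAP analysis. Suspensions will be excluded even if they were chilled.
2. Every run will contain sensor alone, active and inactive mutant sensors, p190RhoGAP as the known GAP, Rap1GAP1 as the unrelated GAP, and sensor-free cells.
3. At about 48 hours, monolayers will be gently rinsed, fixed in 3.7% formaldehyde for 15 minutes and washed with PBS. Fixed samples will be accepted only if their range agrees with that of live attached controls.
4. Spectra from 450 to 600 nm will be acquired from below, under PBS, at several sites per well with excitation near 433 nm. Widefield ratio imaging will be substituted if plate background is excessive.
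5. After blank subtraction, R will be defined as emission at 527 nm divided by emission at 475 nm.
6. Before candidates are examined, sensor alone will be scored as (R − R_inactive)/(R_active − R_inactive) against identically prepared mutants. A score near one permits detection of GAPs. A score near zero, or failure of p190RhoGAP, will make that run's negatives uninformative.
7. Constructs that consistently lower R relative to sensor alone across at least three independent transfections will be hits. Full-length proteins and domains will be reported separately, without claiming direct action.

The trypsin effect rests on one sensor in one cell line, and adhesion loss has not been separated from other effects of trypsin. We will therefore first compare attached and detached controls. If detachment gives the expected low baseline, any follow-up GEF screen will use suspensions.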